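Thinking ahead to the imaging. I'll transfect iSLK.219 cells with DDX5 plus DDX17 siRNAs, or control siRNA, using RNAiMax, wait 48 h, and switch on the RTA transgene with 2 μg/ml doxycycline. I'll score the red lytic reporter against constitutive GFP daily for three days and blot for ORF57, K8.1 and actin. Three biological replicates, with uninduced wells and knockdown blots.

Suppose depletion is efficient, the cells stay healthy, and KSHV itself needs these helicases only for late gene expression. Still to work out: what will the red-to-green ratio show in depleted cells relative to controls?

The prediction depends on where the red reporter sits in the lytic cascade. In iSLK.219, RFP is driven by the PAN promoter, an early promoter that RTA activates directly, while GFP runs from the cellular EF-1α promoter. A cell can therefore turn red without making any late protein. Viral DNA replication also precedes late expression, so any boost from extra reporter templates should survive a purely late block.

One thing I considered is whether losing DDX5 and DDX17 could weaken the doxycycline-driven RTA transgene, since both take part in host transcription and RNA processing. That would reduce red cells and mimic an early viral defect. However, it would require RTA to fall enough to become limiting in otherwise healthy cells. You're using a strong doxycycline dose, viral RTA reinforces the trigger once induction begins, and nothing here suggests that this cassette particularly depends on the helicases. I wouldn't expect it, and your ORF57 blot already provides a check, because ORF57 is another direct RTA target. Only if both ORF57 and RFP fell would I go after transgene-specific RTA expression.

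The other possibility is that control wells release virus that superinfects neighbours and adds some signal by day three. These cells already carry the virus and all receive doxycycline, so that contribution should be small beside direct induction.

I'd expect the red-to-green ratio to rise over the three days to about the same extent in depleted and control cells, giving a depleted-to-control value near one, with uninduced wells staying near background. The defect should appear on the blots as reduced K8.1, most clearly at 48–72 h, with ORF57 and actin preserved. Matching images would mean that entry into the lytic cycle is intact, even though virion production may be substantially impaired.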